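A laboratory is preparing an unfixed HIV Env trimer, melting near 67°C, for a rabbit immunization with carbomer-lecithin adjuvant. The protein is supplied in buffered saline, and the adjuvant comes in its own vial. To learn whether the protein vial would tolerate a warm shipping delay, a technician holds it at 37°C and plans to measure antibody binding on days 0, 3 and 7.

The incubated vial contains only protein and saline. Early sampling becomes necessary when unfixed Env sits in carbomer-lecithin at 37°C, where apex and CD4-binding-site signals can vanish together within three days despite a high melting temperature. This protein never touches the adjuvant during the test, so the planned schedule is suitable. Measure both signals within the assay's linear range, and calculate each retention as 100 × response at time t / untreated starting response. Expect most binding, roughly nine-tenths, to survive the week. The result describes the protein vial as shipped.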